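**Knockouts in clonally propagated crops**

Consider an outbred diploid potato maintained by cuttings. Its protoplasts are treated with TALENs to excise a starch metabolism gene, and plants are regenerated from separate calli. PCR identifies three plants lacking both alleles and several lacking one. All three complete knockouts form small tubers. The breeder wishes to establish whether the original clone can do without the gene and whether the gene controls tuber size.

Regeneration reveals only surviving cells. Nuclease cutting can produce extensive loss of heterozygosity (LOH), and a damaging deletion may permit only cells with LOH to regenerate. Separate plants can thus share thousands of newly homozygous variants, invisible to locus PCR, that account for their survival or their tubers.

Both conclusions therefore require a genome-wide comparison. Sequence the source clone, every knockout, single-allele regenerants and plants edited elsewhere by the same procedure. For each site heterozygous in the source, plot alternate reads divided by total reads against position. LOH appears as a stretch near 0 or 1 instead of 0.5. Examine the gene's flanks for short tracts. Estimate copy number in roughly 500-base windows as 2 × window depth / median nuclear depth, remembering that normal depth does not exclude LOH.

Tracts equally frequent in controls implicate the procedure. Tracts peculiar to knockouts, particularly with one retained haplotype, suggest selection without proving it.

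Knockouts with intact heterozygosity and no other suspect changes support dispensability under the conditions tested. If all have large tracts, essentiality remains open, and tuber effects should be tested against each plant's own add-back.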